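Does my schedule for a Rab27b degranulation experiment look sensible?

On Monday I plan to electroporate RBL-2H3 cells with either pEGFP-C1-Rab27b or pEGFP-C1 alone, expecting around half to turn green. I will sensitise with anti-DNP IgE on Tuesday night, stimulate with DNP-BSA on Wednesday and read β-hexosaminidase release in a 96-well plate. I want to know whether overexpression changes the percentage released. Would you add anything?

Yes, add 0.6 mg/ml G418 to both cultures on Tuesday, 24 hours after the pulse. Your backbone confers resistance, and a single day takes RBL-2H3 cultures from roughly 50% to roughly 90% expressing. Without that step, a plate assay can miss a real change in release. Untransfected cells probably water down the response, though selection may also boost expression per cell. Keep the treatment identical for Rab27b and the vector control. On Wednesday, at 48 hours, wash, count the living cells and stimulate equal numbers, with unstimulated wells alongside for spontaneous release.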